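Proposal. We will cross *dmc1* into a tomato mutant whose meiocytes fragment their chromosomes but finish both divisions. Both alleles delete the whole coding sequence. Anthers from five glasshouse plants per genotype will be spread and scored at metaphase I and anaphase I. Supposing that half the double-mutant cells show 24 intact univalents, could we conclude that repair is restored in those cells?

Review. Most readers will ask whether a leaky allele explains the improvement, but complete deletions dispose of that.

My concern is that success is declared partway through the process. Whenever a more exacting step is still to come, the early tally includes cases that will fail it. Stem cell workers see this when cultures carry the right pancreatic progenitor markers yet produce few insulin-making cells, possibly because of faulty patterning.

Your univalents are the promising progenitors, and their remaining step is the separation of sister chromatids. Your result would establish a milder first division, but could greatly exaggerate repair.

In Arabidopsis, univalents that appear intact can harbour damage that shows only after sisters separate. Cohesion probably holds the pieces together, and it persists at centromeres beyond anaphase I. Whether tomato does the same needs checking. Please add roughly 50 cells per genotype at anaphase II to early telophase II, counting fragments in wild type, both singles and the double. If nearly all double-mutant cells are fragmented, report that repair remains defective. Claim restoration only if fragmentation stays close to that of *dmc1* and you show that breaks form. Finally, compare seeds per fruit with the *dmc1* single mutant, whose fertility a full rescue should approach.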